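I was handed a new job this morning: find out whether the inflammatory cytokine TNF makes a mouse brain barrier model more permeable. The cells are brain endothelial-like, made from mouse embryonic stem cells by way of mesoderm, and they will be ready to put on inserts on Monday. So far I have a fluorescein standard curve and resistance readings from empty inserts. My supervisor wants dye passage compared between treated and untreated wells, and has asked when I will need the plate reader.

The usual approach, borrowed from human iPSC work, would be to measure on Wednesday, but these mouse cells will still be leaky then. I could hardly see TNF open a barrier that had not yet closed. They need about a week, so I will book the following Monday and Tuesday.

Laminin-511 is tempting because brain endothelium makes it, but I should expect only about half the resistance. I will coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, then seed 1 × 10⁶ cells/cm². Someone must change the medium daily, weekend included, keeping retinoic acid at 10 µM.

Each day I will subtract the empty-insert resistance and multiply by membrane area. A reading around 150 Ω·cm² on Thursday is no reason to discard anything. Both TNF exposure and dye measurement should fit within the plateau, around days 5–10, starting from at least 300 Ω·cm².

That cutoff comes from antibody work, and the timing from a single line. I will therefore check first that untreated inserts level off and hold back fluorescein.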